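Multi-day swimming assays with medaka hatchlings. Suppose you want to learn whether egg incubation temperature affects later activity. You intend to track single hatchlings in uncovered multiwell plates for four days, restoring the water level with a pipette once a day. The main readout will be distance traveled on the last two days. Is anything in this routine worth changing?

Daily topping up is customary, but it lets the medium concentrate and then abruptly dilutes it. Zebrafish larvae kept this way lose vigor sooner than sealed ones. The salt fluctuations may weaken behavior, or the shifting water level may hide movement from the camera. Medaka could have different oxygen needs, so first record one clutch for four days, half refilled and half under optical adhesive film without refills. Discard wells containing bubbles. Seal the assay if survival, final-day activity and day/night contrast are at least as good and the discards are affordable; otherwise, keep refilling.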